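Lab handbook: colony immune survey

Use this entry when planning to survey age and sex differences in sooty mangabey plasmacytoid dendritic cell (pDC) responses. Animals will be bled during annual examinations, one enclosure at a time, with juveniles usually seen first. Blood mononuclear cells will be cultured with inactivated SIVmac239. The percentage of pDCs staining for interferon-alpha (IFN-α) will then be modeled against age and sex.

Most people would gather the day's tubes into one batch and let the response develop for hours before blocking secretion. That could make the first animals bled look like poor responders.

1. Isolate and stimulate each small batch promptly. A wait of a few hours seems to leave mangabey pDCs much less responsive.
2. Mix ages and sexes across batches, and log handling times, so that delay cannot masquerade as biology.
3. Add 10 µg/ml brefeldin A about two hours after stimulation. Mangabey IFN-α mRNA is up several hundredfold by then and returns to baseline overnight, and later blocks appear to detect fewer responders.
4. Stain at 18 hours, with unstimulated wells to establish background.
5. If staining is weak, split blood from several animals between immediate processing and a four-hour wait, blocking each at two, four or eight hours. This separates the two timing effects.

Are these precautions guaranteed to help? They are not, because both rest on anecdotes, but they are cheap. Follow them by default. If step 5 shows that only the wait matters, use your customary block time and put the effort into fast handling before modeling age and sex.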